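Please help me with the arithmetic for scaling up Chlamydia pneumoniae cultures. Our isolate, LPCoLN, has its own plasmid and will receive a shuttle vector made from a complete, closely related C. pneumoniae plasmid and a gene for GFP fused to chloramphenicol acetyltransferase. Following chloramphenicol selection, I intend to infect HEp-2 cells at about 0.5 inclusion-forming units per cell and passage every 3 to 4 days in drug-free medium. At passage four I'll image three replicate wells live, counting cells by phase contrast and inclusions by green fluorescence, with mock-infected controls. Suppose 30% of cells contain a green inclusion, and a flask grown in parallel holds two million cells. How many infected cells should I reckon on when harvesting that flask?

The calculation is the fraction of cells infected multiplied by the number of cells in the flask. Using green inclusions for that fraction assumes that nearly all inclusions still carry the reporter after four passages without chloramphenicol. If many had lost it, your count would be too low.

For that to happen, the vector would have to be lost frequently at division, or bacteria lacking it would need a substantial growth advantage. Neither is likely here. Your vector contains a complete C. pneumoniae plasmid, including its replication and partitioning functions, and chlamydial plasmids are normally inherited very faithfully without any antibiotic. The isolate's own plasmid could compete with such a close relative, but that same incompatibility means it is normally displaced during chloramphenicol selection, leaving the vector as the resident plasmid. The reporter adds little burden, so a rare bacterium that loses it has little opportunity to take over in about two weeks. In addition, each inclusion grows from a founder into hundreds of bacteria, so an occasional loss during that growth still leaves the inclusion green.

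Green inclusions are therefore a sound measure of infection at passage four. Your figure is also reasonable for the dose. With random infection at 0.5 inclusion-forming units per cell, about 39% of cells would be infected, and 30% is within the ordinary variation from titration and infection efficiency. In any case, the observed fraction is the one to use, because it describes the culture you are about to harvest.

With the flask infected and grown in parallel with the wells, the calculation is 0.30 × 2,000,000. You should reckon on about 600,000 infected cells.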